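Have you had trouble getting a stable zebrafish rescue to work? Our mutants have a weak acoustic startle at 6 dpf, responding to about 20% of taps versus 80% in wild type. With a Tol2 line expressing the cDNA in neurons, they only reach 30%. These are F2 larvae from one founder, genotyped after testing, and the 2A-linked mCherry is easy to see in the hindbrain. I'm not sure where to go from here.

I'd first suspect that the gene is needed in cells your promoter misses, especially hair cells, or perhaps glia or muscle. Next comes a poorly functioning protein, from the wrong isoform or leftover 2A residues, since mCherry only shows translation. Third, this founder's expression may be late, patchy or excessive.

Start by touching the mutants' tails. A brisk escape points towards the auditory side, so try a 30-second dip in 3 µM FM1-43. Weak neuromast labelling would favour a myo6b rescue, though normal uptake leaves a hair cell synapse defect possible. Check your transgenic wild-type siblings too, as poor startle there suggests toxicity.

If those give no lead, try ubiquitously expressed, untagged cDNA and compare two or three founders. A BAC transgene is the fallback for native splicing and timing.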